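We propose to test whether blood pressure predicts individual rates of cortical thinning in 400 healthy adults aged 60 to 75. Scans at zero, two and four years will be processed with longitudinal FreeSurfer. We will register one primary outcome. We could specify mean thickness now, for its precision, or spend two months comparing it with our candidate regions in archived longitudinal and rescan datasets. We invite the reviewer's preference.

Multiple testing, the customary objection to regional outcomes, is dealt with by registering just one.

My concern is the step from a precise composite to a good measure of individual differences. Combining components smooths away whatever is peculiar to each, whether that is error or real change. A composite can therefore repeat beautifully while leaving less to distinguish one person from another.

In this proposal, mean thickness suppresses regional measurement error together with regional differences in how fast people thin. Crediting it with only the first would make you overestimate power, and a diluted association might then be reported as evidence that blood pressure hardly matters.

I favour spending the two months. In healthy adults, the two variances shrink by roughly the same proportion, so expect the mean to be about as reliable as a middling region, or slightly better. It may still be your choice, but it needs the same assessment as the others.

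Take slope variance, S, from comparable adults scanned at least four times over more than four years, fitting slopes in percent per year after removing nonlinear age trends, sex and scanner effects. Take error variance, E, as half the variance of paired percentage differences from rescans days to weeks apart. Your design has reliability S/(S + E/8). Because regional rankings agree poorly between datasets, swap the source cohorts for both quantities, and register a biologically relevant outcome whose reliability survives the swaps.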